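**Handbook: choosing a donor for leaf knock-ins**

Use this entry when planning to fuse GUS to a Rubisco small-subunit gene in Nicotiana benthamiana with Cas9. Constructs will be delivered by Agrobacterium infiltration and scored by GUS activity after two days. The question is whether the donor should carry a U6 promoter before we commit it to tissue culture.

1. Build promoterless, forward left-U6 and reverse right-U6 donors. One placement can mislead: in infiltrated leaves, right-end U6 raises signal about fourfold, while left-end U6 gives no detectable gain.
2. Keep both placements, with the right as favorite, because that contrast is established only at NbPGK.
3. Use the same Cas9 and guide vector, so that only the donor varies.
4. Include nuclease-free versions, since unintegrated donor might contribute signal.
5. Compare nuclease-dependent GUS with the promoterless donor in three independent experiments, and send the placement with the larger gain to tissue culture.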